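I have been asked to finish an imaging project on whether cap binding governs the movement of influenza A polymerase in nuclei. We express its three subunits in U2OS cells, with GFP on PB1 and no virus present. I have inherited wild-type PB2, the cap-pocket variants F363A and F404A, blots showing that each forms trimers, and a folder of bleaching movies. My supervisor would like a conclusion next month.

My blots establish assembly, but mobility depends mostly on what the trimer touches. F363A assembles well yet loses most of its association with RNA polymerase II (Pol II), so I cannot credit its roughly fourfold faster movement to lost cap binding. F404A keeps Pol II and moves normally, which makes it the better candidate. However, laboratories disagree about whether its cap-dependent activity is defective, and I need to recheck all of this in our cells.

I will first measure cap binding directly and test cap-dependent transcription against wild type. Then I will purify complexes through PB1, blot for PA, PB2 and endogenous serine-5-phosphorylated Pol II, and compare Pol II per complex across replicates. Only then will I interpret the movies, adding PB1-GFP plus PA as my fast reference.

If our F404A lacks cap binding, keeps Pol II and moves normally, cap binding probably contributes little to bulk mobility, though I could miss a small active pool. If it still binds cap, its mobility settles nothing, and I must validate another mutant.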